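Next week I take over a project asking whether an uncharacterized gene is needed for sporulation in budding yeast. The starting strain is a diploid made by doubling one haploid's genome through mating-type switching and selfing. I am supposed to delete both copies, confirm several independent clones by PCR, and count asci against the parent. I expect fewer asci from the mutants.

Two deletions in a diploid make me think about loss of heterozygosity. When the homologs differ, every null can end up homozygous along most of the chromosome, unnoticed by PCR, and its phenotype becomes confounded.

But this parent comes from one doubled haploid genome. Apart from mating type, its homologs match, so copying one over the other exposes no different background alleles. I don't need to map heterozygosity. Suppressors and aneuploidy still deserve the usual care, so I'll keep the clones independent, confirm them by PCR and count asci as planned.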